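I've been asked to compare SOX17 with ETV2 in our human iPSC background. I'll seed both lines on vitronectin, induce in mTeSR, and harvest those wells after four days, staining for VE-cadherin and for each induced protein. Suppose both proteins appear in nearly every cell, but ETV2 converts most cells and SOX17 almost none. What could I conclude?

Transgene silencing would be everyone's first guess, but the protein stains would exclude it.

Still, this is a contest held under a single set of conditions. If the entrants respond differently to those conditions, the gap between them needn't hold anywhere else.

Mine are mTeSR and no passaging, which suit ETV2 reasonably well. SOX17, at least in one line in LaSR basal, can rise from under 5% to over 40% simply with replating, for no established reason. I might be calling it inactive when I've only underestimated it.

I could conclude that ETV2 wins under this protocol, and no more. A real ranking needs passaging and base medium tested for both. I'll use mTeSR, LaSR basal and plain DMEM/F12, across which even ETV2 can vary threefold. In each, I'll compare untouched wells with cells replated on day 2 at about 18,000 cells/cm² on laminin-511 fragment, with 5 µM Y-27632 and doxycycline throughout.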